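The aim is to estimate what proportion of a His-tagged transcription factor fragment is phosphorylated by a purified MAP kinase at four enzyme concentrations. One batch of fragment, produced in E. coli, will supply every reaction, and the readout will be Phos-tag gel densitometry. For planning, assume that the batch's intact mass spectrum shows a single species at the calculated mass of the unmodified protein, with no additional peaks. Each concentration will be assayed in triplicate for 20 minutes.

The analysis will attribute the phosphorylated bands to the kinase reaction. That attribution fails when a recombinant substrate already bears phosphate, which can happen in E. coli even to proteins with no kinase domain. In that event, the batch needs alkaline phosphatase treatment and a measurement of whatever shift remains. Each phosphate would add about 80 daltons to the intact protein, however, whether it sat on the fragment or on the tag. This batch shows only the unmodified mass, so phosphate found after the incubation was added during it.

Bands will be imaged below saturation and corrected for local background. The phosphorylated proportion in each lane will be the sum of the slow bands divided by the total fragment signal. Standard time-zero and no-kinase lanes will identify the unshifted position. We will report the mean and standard deviation of the triplicates and plot them against enzyme concentration.

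The batch will go into the assay as purified, and the shifted proportion will be reported directly as the proportion phosphorylated.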